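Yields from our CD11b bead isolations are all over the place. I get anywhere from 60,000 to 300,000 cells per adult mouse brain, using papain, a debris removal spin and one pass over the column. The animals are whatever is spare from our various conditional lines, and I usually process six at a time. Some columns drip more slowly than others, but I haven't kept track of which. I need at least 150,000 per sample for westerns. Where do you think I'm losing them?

My first suspect is incomplete digestion and debris removal, with leftover myelin and DNA clogging the slow columns. Clumps take cells with them at the strainer and keep others from eluting. Your 300,000 is a reasonable yield, so the method can give you what you need.

Mince finely, use freshly activated papain with DNase, and keep digestion to a consistent 30 minutes or so at 37°C. Filter at 70 microns before the debris spin, keep one brain per gradient, and repeat the cleanup if the pellet is still white and fluffy. Filter again at 30 to 40 microns just before loading, use cold, degassed buffer with 0.5% BSA, and choose LS columns over MS for whole brains.

The debris spin itself is next, since a disturbed interface or generous aspiration easily costs cells. Keep volumes, temperature and brake setting fixed. Six brains also invite uneven timing, so stagger them or run two sets of three.

The mice could matter too. Age changes the myelin load, and some conditional lines may have fewer microglia or less CD11b for the beads to catch, particularly with myeloid Cre drivers. Check your old yields against line, age and tamoxifen treatment first, as that costs nothing.

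On the next run, use matched wild types, pool the digests and split them six ways. If the yields still scatter, the problem is downstream of digestion. If they agree, look to digestion or the animals. Record drip times, and count CD45 and CD11b stained cells before and after the debris spin, in the flow-through and in the eluate. If many are in the flow-through, pass it over a fresh column and check your bead amount. If the spin loses them, try 30% isotonic Percoll.

Meanwhile, pool two or three brains of the same genotype per sample. Wash out the BSA before lysing in 20 to 30 microliters, or it will inflate your protein assay.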